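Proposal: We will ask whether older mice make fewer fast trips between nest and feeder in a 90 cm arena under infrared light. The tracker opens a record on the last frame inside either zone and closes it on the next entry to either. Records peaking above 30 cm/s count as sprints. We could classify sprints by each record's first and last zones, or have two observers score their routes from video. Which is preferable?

Review: Picking events by speed and then asking where they lead made me check how their boundaries are set. When a cutoff starts and stops the record, the slower ends of a movement fall outside it. A crossing can then look like a flurry at one goal, and animals that accelerate gently can appear to travel less.

That error requires speed to trim the track. Here, position opens and closes each record, and speed only decides which complete records qualify. A mouse that creeps out of the nest, sprints briefly and walks into the feeder zone keeps both its origin and its destination.

Observers would spend days recovering what the file already contains. Take the first option, and classify each sprint by its first and last zones.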